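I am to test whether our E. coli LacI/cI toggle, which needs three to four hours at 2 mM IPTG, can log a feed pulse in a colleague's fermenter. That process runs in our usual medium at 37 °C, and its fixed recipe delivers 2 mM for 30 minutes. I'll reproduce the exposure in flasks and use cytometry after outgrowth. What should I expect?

This is a yes-or-no judgement at a single customary strength, which gives me pause. A system driven below its threshold can look incapable when it only needs more input. Toggles are a case in point, since one that takes hours at 2 mM may remember half an hour at 10 mM. Calling the longer time its absolute minimum would be wrong.

But that only misleads if I carry the answer beyond the dose tested. The fermenter supplies 2 mM and nothing higher. Our strain may well be faster with more, and it would make no difference to whether it logs this feed.

So I expect few or no switched cells, and that negative will be valid. I'll run 2 mM for 30 minutes beside uninduced and four-hour cultures, wash twice, allow several doublings, and report the switched fraction for that dose and duration.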